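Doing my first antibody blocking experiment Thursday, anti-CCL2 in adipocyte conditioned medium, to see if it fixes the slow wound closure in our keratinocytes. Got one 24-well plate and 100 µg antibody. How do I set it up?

I'd run eight conditions in triplicate, with 0.5 mL per well and antibody at 10 µg/mL. That uses 45 µg, leaving enough for one repeat.

- Give nine wells control medium, with three each getting nothing, isotype or anti-CCL2.
- Give nine wells adipocyte conditioned medium with the same three treatments.
- Give six wells control medium plus recombinant CCL2, three with anti-CCL2 and three without. Match your conditioned medium's CCL2 level, or try 10 ng/mL if it's unknown. This tests whether CCL2 alone slows closure and whether the antibody reverses that.

Check now that the antibody is validated for neutralisation, recognises your adipocytes' species and is azide-free and low in endotoxin. The isotype should be equally clean. Your control medium should be the same base medium incubated without adipocytes, because calcium and serum differences change keratinocyte migration.

Seed on Tuesday or Wednesday so the cells are just confluent on Thursday. Then work in this order.

- Spin the conditioned medium to clear debris, make 1.6 mL of each mix and incubate for an hour at 37 °C so the antibody binds first.
- Scratch with a 200 µL tip, rinse twice with warm medium and add the mixes, scattering replicates across the plate.
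- Image at 0, about 8 and 20 to 24 hours, stopping before the controls close. Marker lines drawn under the plate beforehand let you find the same fields.

Measure the area closed relative to each well's starting image. The key comparison is anti-CCL2 versus isotype in conditioned medium, and faster closure there, with little change in control medium, supports your idea. Even partial rescue counts, but confirm it with independent batches of medium.

If nothing changes but the antibody reverses recombinant CCL2, other factors are probably responsible. If neither responds, check the CCL2 level by ELISA against the datasheet's neutralising dose before giving up, or try a CCR2 antagonist.

If anti-CCL2 slows the control wells and isotype doesn't, your cells may need a little CCL2 to migrate, so blocking it all could hide a rescue. That's uncertain in keratinocytes, but you can check by using the leftover antibody for twofold dilutions down to about 0.1 µg/mL in both media. Look for the lowest dose that restores closure without slowing the controls.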